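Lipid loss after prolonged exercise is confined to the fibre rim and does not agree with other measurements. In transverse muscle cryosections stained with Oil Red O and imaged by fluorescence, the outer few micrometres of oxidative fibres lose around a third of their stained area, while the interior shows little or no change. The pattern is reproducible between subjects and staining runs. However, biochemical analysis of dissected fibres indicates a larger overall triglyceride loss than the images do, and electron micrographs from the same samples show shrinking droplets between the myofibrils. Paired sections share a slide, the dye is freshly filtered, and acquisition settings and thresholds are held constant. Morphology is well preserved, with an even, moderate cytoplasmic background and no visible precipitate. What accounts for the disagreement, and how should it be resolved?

The likeliest cause is Oil Red O itself, which can overweight the fibre rim and make widespread depletion look peripheral. The reason is uncertain, but its background may hide interior droplets, and it may stain membrane lipids near the edge. Fresh dye, shared slides and constant settings leave that bias in every section, and the agreement between biochemistry and electron microscopy argues for real interior loss.

Test this on adjacent sections fixed immediately in 4% formaldehyde and stained with aqueous BODIPY 493/503 at about 1 µg/mL for 20 minutes in darkness, without detergent. Keep pairs on one slide and image within a day, before droplet counts fall. More interior droplets under the same optics, with loss after exercise, would implicate the stain or its handling. Oil Red O solvents, particularly isopropanol and ethanol, can also extract or fuse small droplets while leaving fibre morphology intact, and air drying can lose lipid.

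Resolution may contribute too. Subsarcolemmal droplets and their clusters are often large and bright enough to segment, whereas many intermyofibrillar droplets lie near or below the optical resolution. Their apparent size is then set largely by blur, so they dim as they shrink with little change in area, and the faintest never cross the threshold at all. Some of the even cytoplasmic background may be this unresolved lipid.

A quick check uses the existing raw images. Measure mean intensity in rim and core without thresholding, subtracting only the background outside the tissue, since rolling-ball subtraction would remove the signal in question. A fall in core intensity after exercise supports hidden loss, but no change does not exclude it. Also stain a neighbouring section after lipid extraction with chloroform and methanol to establish how much background is unrelated to lipid.

For the final measurement, image the BODIPY sections by confocal with a 1.4 NA oil objective, pixels of about 70 nm and short deconvolved stacks. Report area fraction and integrated intensity alongside droplet number and size, by compartment and fibre type. Try both 2 and 5 µm rims, and test the region-by-time interaction. Area and triglyceride mass need not fall by the same percentage, and the core's larger volume means a modest loss there can dominate the total.

BODIPY may have biases of its own, so if the interior remains unresolved or the methods still disagree, use point-counting stereology on the electron micrographs for location and the biochemistry for total loss. The present images do not justify calling depletion rim-specific.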